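A biochemist splitting ribosomes with EDTA would naturally expect each ribosomal protein to stay with its subunit. However, removing magnesium also loosens the RNA, and the marker RPS10 falls off. The subunit is still there, but its marker no longer finds it. Any treatment that takes a structure apart may also detach the label used to follow it.

Exercise.

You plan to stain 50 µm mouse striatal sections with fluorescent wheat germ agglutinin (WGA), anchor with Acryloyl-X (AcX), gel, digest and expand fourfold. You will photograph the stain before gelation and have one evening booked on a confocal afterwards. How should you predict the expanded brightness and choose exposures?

Solution. A prediction from the first image assumes that the label stays put through a disruptive treatment. Here digestion corresponds to EDTA, the tissue to the subunit, and WGA to RPS10. Dividing brightness by 64 allows for increased volume alone. The correct multiplier is R/64, where R is the fraction retained, so ignoring loss gives exposures that are too short.

WGA can be poorly retained, probably because it has few lysines for AcX to attach. Do not borrow the roughly 50% typical of antibodies. Findings differ among laboratories, so measure R from integrated, background-subtracted signal in the same anatomical volume before and after expansion, at matched settings.

For the real samples, start with biotinylated WGA at 5–20 µg/mL, followed by acrylamide-modified streptavidin at 10–20 µg/mL, each overnight with washes. The streptavidin joins the gel and preserves the pattern. After digestion, remove the protease and add 1 µM biotin-coupled fluorophore overnight. Choose exposures from an expanded pilot, with a no-WGA section to show background.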